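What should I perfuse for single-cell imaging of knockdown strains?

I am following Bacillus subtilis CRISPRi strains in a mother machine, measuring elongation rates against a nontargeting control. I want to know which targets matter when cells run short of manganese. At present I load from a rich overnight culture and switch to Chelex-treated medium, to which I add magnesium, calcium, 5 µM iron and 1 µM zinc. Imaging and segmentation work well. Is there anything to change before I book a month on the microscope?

Best answer: Take the iron and zinc out of your starvation feed, and grow the loading culture in that same depleted medium. As little as 1 µM iron can rescue cells that would otherwise struggle on low manganese, and you are continuously supplying five times that. Precise imaging cannot recover a defect that the feed has removed.

Use 1 mM MgCl₂ and 100 µM CaCl₂ as the only metal supplements in your baseline. Run parallel channels with 1 µM manganese, 1 µM iron, 1 µM zinc, and the three combined. First check that control cells elongate, ideally alongside a strain known to be sensitive. If they stall, titrate in minimal metal and make sure the sensitive strain remains slower.

For each feed, divide the knockdown's elongation rate by the control's. You want values under one at baseline that approach one with manganese. Do not discard targets that iron fixes too. That behavior has been described for only one gene in another bacterium, so your iron channel is the real test.

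Because the baseline lacks three metals, finish by repeating promising knockdowns in a manganese importer mutant. A stronger slowdown against its own nontargeting control supports manganese specificity.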